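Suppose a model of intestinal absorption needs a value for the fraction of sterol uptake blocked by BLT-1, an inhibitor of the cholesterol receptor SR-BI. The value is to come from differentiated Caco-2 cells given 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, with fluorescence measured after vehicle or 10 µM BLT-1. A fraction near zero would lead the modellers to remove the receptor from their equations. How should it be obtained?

Measure with 21-methylpyrenyl-cholesterol instead. Background-corrected fluorescence is brightness times probe uptake, so the fraction 1 − F(BLT-1)/F(vehicle) cancels brightness but remains specific to the probe. In this Caco-2 system, it is about zero for NBD and above half for pyrene. How either matches native cholesterol is unsettled.

Nor does zero imply passive entry. Laboratories disagree, and NBD uptake can fall with high-dose ezetimibe, an absorption blocker, in Caco-2, or SR-BI deletion in mouse macrophages. Check ezetimibe and receptor knockdown before modelling NBD as passive. Keep SR-BI, and enter the pyrene fraction as probe-specific.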